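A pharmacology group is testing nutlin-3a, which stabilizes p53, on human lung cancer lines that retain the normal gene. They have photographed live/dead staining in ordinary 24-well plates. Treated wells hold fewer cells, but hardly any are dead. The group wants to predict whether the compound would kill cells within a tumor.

A dead-cell count arises from two things: the signal p53 delivers and the cell's response in its surroundings. Plastic can permit arrest while concealing apoptosis that would occur in a tumor. It follows that the surroundings must be varied.

Treat Matrigel-embedded colonies as the primary test, with matched monolayers. At 72 hours, measure dead / (live + dead) in intact cultures and cleaved caspase-3 in duplicates. Infer apoptosis when both exceed that format's vehicle values.

This reasoning comes from mouse lung cells, and laboratories disagree, so verify it in each human line.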